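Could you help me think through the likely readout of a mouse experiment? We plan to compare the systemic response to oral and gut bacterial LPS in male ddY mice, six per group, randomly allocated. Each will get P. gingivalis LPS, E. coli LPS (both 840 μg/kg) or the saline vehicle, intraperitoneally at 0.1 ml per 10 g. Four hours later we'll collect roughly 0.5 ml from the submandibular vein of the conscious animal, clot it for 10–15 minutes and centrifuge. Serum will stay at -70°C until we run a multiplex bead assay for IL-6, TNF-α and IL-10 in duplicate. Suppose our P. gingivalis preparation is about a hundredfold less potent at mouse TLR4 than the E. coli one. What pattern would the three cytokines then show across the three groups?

Expect E. coli LPS to raise all three cytokines clearly, with the P. gingivalis group at or close to saline. IL-6 should separate the groups most, reaching roughly nanograms to tens of nanograms per ml with E. coli LPS, while saline values stay near the bottom of the assay. TNF-α and IL-10 should rise more modestly, roughly to tens or hundreds of picograms per ml. If P. gingivalis LPS produces any detectable increase, it will most likely be a small one in IL-6.

At a hundredth of the potency, your P. gingivalis dose acts like about 8 μg/kg of E. coli LPS. That can provoke a brief early response, but most of it will have faded by four hours. TNF-α peaks at around one to two hours, so even the E. coli group will be well past its maximum. IL-6 peaks later and stays high after a strong stimulus, and IL-10 should also remain elevated at the full dose.

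Handling and injection can raise IL-6 a little, but the effect is brief, far smaller than the E. coli response, and shared by the saline group. The bleed itself is too quick for new cytokine synthesis to contribute. Neither will alter the ranking, which should be E. coli far above P. gingivalis, with the latter possibly indistinguishable from saline at six mice per group.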